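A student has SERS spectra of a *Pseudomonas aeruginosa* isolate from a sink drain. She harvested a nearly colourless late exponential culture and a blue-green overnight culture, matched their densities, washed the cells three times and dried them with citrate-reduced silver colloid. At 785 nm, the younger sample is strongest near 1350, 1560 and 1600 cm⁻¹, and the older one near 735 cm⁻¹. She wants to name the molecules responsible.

**What probably dominates the younger sample?**
Pyocyanin is likely. Washing clears the medium, but drying appears to release cell contents, so assuming purines would mislead her.

**Why might the blue-green culture lack those bands?**
Colour shows pigment accumulated in the broth. The spectrum apparently reflects what cells held at harvest, which can peak earlier.

**How can she check, given that this explanation is inferred?**
She should compare whole spectra with pyocyanin and nucleobase standards across growth phases, then test the filtered final wash and supernatant from undried cells with colloid. Pigment appearing only after drying supports release.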